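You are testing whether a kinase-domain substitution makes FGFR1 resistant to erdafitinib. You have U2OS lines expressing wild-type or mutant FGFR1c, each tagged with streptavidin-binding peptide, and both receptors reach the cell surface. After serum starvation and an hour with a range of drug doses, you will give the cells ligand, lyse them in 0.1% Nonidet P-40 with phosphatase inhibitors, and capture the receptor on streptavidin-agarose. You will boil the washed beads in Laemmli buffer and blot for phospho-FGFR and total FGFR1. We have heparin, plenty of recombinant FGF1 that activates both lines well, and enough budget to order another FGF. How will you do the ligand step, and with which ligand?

Both receptors reach the surface and both lines respond well to FGF1, so the question is whether that ligand could make the mutant look more or less resistant than it is. FGF1 activates every FGFR, including any native to U2OS, and a phospho-FGFR antibody recognises a site conserved across the family. In whole lysate, the band could therefore be a mixture of receptors.

Here, though, I am blotting material captured through the tag, so most native receptor should wash away. Some might accompany it as a heterodimer in mild detergent, but I expect that contribution to be small beside the expressed receptor. Native kinases should also be inhibited by erdafitinib, making them a poor source of false resistance at high doses. Buying FGF2 would not remove this background, since it activates native FGFR1c and several other isoforms too.

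The beads will also collect naturally biotinylated carboxylases, but these should be invisible to the antibodies. Boiling releases streptavidin, which runs far below the receptor. Unequal expression or recovery is handled by the total FGFR1 blot, and a brief stimulation leaves little time for receptor degradation.

What could really imitate resistance is losing the drug during stimulation. Erdafitinib binds reversibly, so replacing the medium with drug-free ligand solution could let phosphorylation recover. Adding ligand directly avoids that. A mutant with higher basal activity could also give stronger bands without being less sensitive, so I will compare curves normalised to each line's own stimulated vehicle sample.

I will use the FGF1 we have, adding a small concentrated volume to give 50 ng/mL with 10 µg/mL heparin, for ten minutes at 37 °C with erdafitinib still present. Then I will chill, rinse with cold PBS and lyse immediately. I will include an unstimulated vehicle sample for each line to establish basal phosphorylation. I am confident this will reveal any substantial shift in sensitivity, and I would not order another FGF.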